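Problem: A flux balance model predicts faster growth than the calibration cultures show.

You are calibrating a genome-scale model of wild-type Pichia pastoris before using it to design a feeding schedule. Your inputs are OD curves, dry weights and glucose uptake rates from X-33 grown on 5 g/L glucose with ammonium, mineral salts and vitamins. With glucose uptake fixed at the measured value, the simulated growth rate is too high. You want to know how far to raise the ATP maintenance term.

Remeasure growth with histidine in both preculture and main culture before changing the maintenance term. Your model assumes normal histidine synthesis, whereas X-33, despite its wild-type label, has an impaired His4 (C557G) and grows slowly without the amino acid. Fitting maintenance to those curves could disguise a biosynthetic bottleneck as an energy cost and carry the error into your feeding schedule.

For a model of the wild type, collect the new data from Y-11430 (CBS7435), which should respond little to histidine. X-33 also carries over 70 other mutations from GS115 and has an altered cell wall.

If the process will use X-33, grow replicates with 0, 40 and 80 mg/L filter-sterilized L-histidine. Sample hourly, obtain µ from the exponential slope of ln(OD) against time, and use a dose that doubling does not improve. Remeasure glucose uptake in those cultures. Then allow histidine uptake in the model, bounded by measured consumption or by biomass demand, roughly µ × 10–15 mg per gram of dry weight. Histidine may explain only part of the mismatch, so reassess maintenance afterward.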